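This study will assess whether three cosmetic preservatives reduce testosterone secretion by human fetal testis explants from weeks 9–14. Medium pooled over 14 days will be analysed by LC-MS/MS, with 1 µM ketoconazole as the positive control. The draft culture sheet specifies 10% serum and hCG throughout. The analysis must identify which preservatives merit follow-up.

The hCG in every culture could mask partial inhibition, making even ketoconazole appear inactive. We will therefore omit it from the base medium and give 1 IU/mL only to a separate responsiveness arm. Unstimulated secretion should suffice at all these ages.

Percentage suppression will equal 100 × (1 − treated/mean of that fetus's vehicle fragments), with paired testing by age group. No preservative will be scored negative unless ketoconazole lowers testosterone. Because experience elsewhere is inconsistent, a pilot will check ketoconazole against vehicle in both the presence and absence of hCG.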